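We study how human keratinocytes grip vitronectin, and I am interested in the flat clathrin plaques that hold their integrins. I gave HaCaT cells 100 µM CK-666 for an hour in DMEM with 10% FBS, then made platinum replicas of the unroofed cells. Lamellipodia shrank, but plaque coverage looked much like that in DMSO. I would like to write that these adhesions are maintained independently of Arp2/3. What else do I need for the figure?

That sentence could mistake an incompletely inhibited complex for an irrelevant one. Branched actin survives CK-666 in quantity when 2–10% serum is present, and shrunken lamellipodia do not prove it has gone from plaques. Look for it in your existing replicas, then repeat as follows.

1. Lower the serum, which is the most important change. Give attached cells about 18 hours in DMEM with 0.1% FBS.
2. Replace this with L-15 containing 0.1% FBS and 200 µM CK-666 (4 µL of 100 mM stock in 2 mL). Incubate for 4 hours at 37°C without added CO₂.
3. Take controls through both media, substituting 0.2% DMSO for the drug, and leave another set in 10% FBS. Starvation modestly expands plaques, so judge the drug against the starved set.
4. Move coverslips rapidly into ice-cold 100 mM PIPES-KOH, pH 6.9, with 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. Sonicate for one second, fix immediately in 2% glutaraldehyde and make replicas.
5. In every group, divide the number of lattices touching branched actin by the total examined. Controls should retain networks while most treated lattices lose them, although unbranched filaments will stay. A negative result is interpretable only if this check passes.
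6. Count and measure flat, domed and spherical lattices. Dependence on Arp2/3 should appear as more and larger flat ones and fewer curved ones. Confirm enlargement by fluorescence in intact cells.
7. Test recovery by switching both drug and vehicle groups into warm L-15 with 10% FBS and unroofing at 30-second intervals.

The support for this regimen is qualitative, and its timings are not proven minimums, so rely on step 5 for your cells. Watch for actin-like rods, which may signal stress. If cells detach, drop the overnight starvation and try 100 µM for 4 hours in 0.1% FBS. If they need serum throughout, keep it and describe the inhibition as partial.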